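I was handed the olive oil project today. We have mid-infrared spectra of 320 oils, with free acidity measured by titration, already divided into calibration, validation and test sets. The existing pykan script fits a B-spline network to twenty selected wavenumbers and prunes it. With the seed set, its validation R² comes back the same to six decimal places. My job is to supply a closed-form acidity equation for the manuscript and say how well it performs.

It is tempting to convert once and quote the seed. But that steady R² belongs to the splines. Choosing elementary replacements and fitting their constants seems to amplify floating-point noise, so identical runs might give me near twins or rubbish. I cannot count on single-threading to cure it, and one well-behaved seed tells me little about another. I need repeats inside seeds too.

1. I will forward the entire calibration set through the pruned model right before conversion, since pykan works from cached activations that might be one mini-batch. Then I will refit all constants together for about 200 steps with the sparsity penalty off. This may help, but failures remain possible.

2. I will cover about ten seeds. At least three, among them the worst and the one for publication, get about six identical runs, some within one process and some after restarting. If the network holds steady, the remaining scatter comes from conversion. Every equation goes straight to disk, as I may never get it back.

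3. I will log validation accuracy for the network and the printed equation, the term count, and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², with e from the equation and n from the network. That separates bad copying from bad modelling.

4. I will count fidelity under roughly 0.5 as failure. Little evidence supports that exact line, and even a high-fidelity equation can lose noticeable accuracy, so I must check against the titrations.

5. I will choose before touching the test oils, then report coefficients, seed and test score, with medians, ranges and failure counts given separately within and between seeds.

Individual wavenumbers tend to convert worse than latent scores, so I will also train Chebyshev, power and Gaussian radial versions, which are formulas already. I will seed before initialising, pick the basis by cross-validation, and scale to [−1, 1] from training ranges, clipping and flagging anything outside.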